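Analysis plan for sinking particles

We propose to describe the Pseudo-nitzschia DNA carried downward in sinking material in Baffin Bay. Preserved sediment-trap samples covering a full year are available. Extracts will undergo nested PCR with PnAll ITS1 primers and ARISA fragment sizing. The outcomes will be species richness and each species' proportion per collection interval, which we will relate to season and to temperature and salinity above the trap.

A length fingerprint arises when primers copy the templates they can bind and an instrument sorts the copies by size. A relative of the target can therefore yield a peak that looks like one more species. In Alaskan seawater and sea ice, nested PnAll reactions commonly produce such a peak at 190 bp, from Fragilariopsis oceanica. Counting it inflates richness and reduces each Pseudo-nitzschia proportion by the non-target share of the signal. How often it appears in year-round trap material from Baffin Bay is not established, so we will look for it before computing either outcome.

1. We will calibrate sizes against sequenced products, since raw readings can fall about 4 bp short, and retain 1 bp resolution.
2. We will sequence common peaks, including any at 190 bp. The Alaskan assignments will serve as a guide to check locally: P. pungens at 142 bp, P. obtusa at 147, P. seriata at 150 and 151, P. delicatissima at 168, P. arctica at 178 and P. granii at 180.
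3. We will class every peak as confirmed Pseudo-nitzschia, confirmed non-target or unassigned. This step matters most, because it determines both the count and the denominator. F. oceanica will never enter the Pseudo-nitzschia total, and a match to a predicted size will not earn an unidentified peak a genus name.
4. We will first try a confirmed-only calculation. Richness will be the number of confirmed species, with genotypes of one species merged. Each proportion will be the species' signal divided by the summed signal of confirmed Pseudo-nitzschia.
5. We will repeat the calculation with all peaks and compare values and seasonal and environmental trends. Little movement will mean that our conclusions do not hinge on which peaks are included. Any substantial differences will be shown.
6. Because unassigned peaks may contain real members of the genus, we will label the results as covering confirmed species only. Each interval will be reported with F. oceanica and unassigned peaks as separate shares of total signal.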